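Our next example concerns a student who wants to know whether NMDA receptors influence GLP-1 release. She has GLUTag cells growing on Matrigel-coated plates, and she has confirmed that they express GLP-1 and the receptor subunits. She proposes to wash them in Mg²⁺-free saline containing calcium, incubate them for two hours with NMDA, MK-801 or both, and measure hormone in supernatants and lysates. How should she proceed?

Ask first what is attached to the plate. Removing magnesium can cause trouble with established primary crypts, which may detach rapidly, probably because their integrins need it. That warning is based on limited observation, but with crypts you would keep magnesium until a pilot justified less. Our student has GLUTag cells, which keep normal viability and basal secretion without it. Her plan is sound, and she can go straight ahead.

First, she makes a saline containing, in millimolar, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂ and 10 HEPES, at pH 7.4. She adds 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine. Adding the conventional 1.2 mM magnesium would only work against her, since it would block roughly nine channels in ten at a typical resting potential.

Second, she washes the cells in that saline and applies vehicle, NMDA, MK-801 alone, or NMDA with MK-801. She includes forskolin/IBMX wells to show that the cells can secrete. Because an antagonist's effect can depend on the co-agonist, she also tries the treatments with 300 µM supplemental glycine, each with its matching control.

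Third, after two hours, she takes the usual look down the microscope, collects the supernatants and spins out any floating cells. She then lyses the cells on the plate and assays both fractions.

Fourth, she converts concentrations into amounts and calculates percentage secretion as 100 times the supernatant, divided by supernatant plus lysate. As in any secretion assay, she checks that total hormone is comparable across treatments, and she repeats the experiment on independent passages.

Finally, she analyses the data with two-sided tests. Please do not assume that an antagonist must lower secretion, because blocking these receptors can raise GLP-1 release in this line. If she finds an effect, knocking down GluN1 will help her establish whether it belongs to the receptor.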